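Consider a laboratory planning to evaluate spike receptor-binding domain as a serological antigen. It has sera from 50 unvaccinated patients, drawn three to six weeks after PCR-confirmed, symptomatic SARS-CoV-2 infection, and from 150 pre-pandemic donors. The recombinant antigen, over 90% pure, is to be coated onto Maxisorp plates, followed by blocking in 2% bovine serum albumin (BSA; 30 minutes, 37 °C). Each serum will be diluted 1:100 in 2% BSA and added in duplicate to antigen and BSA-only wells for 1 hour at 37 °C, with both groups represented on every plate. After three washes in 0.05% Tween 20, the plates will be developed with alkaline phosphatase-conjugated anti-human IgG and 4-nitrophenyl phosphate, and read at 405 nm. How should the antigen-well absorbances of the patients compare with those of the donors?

I'll start with how much antibody reaches each well. Serum contains roughly 10 mg/ml IgG, so 100 µl at 1:100 delivers about 10 µg. Convalescent patients might have roughly 1 to 100 µg/ml against the receptor-binding domain, giving 1 to 100 ng per well. A typical coating of around 100 ng of antigen can capture much of that, and an hour is enough to bind the nanogram quantities that alkaline phosphatase readily detects.

Could the large excess of irrelevant IgG stick and mimic this? Retaining about 0.01% would rival a weak patient's signal, so I take the possibility seriously. However, 2% BSA covers exposed plastic within minutes, and the diluent keeps albumin at a 200-fold mass excess over IgG. Tween washes then remove loosely held material. Residual sticking should be low and broadly similar in both groups, and unusually sticky sera will show up in their BSA-only wells.

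I also wonder about donor antibodies to seasonal coronaviruses or antigen impurities, which those blanks would miss. The receptor-binding domain is poorly conserved with the seasonal viruses, and impurities are a small share of the coating. These might lift a few donors, but hardly the whole group. Meanwhile, three to six weeks is long enough for nearly all symptomatic patients to develop IgG.

I expect patient absorbances to be clearly higher, typically severalfold to tenfold or more, with most donors near their BSA-only values. A few weak responders may overlap the highest donors, and the strongest patients may saturate the assay.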